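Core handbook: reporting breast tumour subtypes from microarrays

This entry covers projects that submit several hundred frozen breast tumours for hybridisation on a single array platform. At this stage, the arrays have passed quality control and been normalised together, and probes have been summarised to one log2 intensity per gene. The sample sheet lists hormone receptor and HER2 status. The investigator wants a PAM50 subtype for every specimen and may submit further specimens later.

1. Check that the receptor mix is representative, because missing subtypes distort the reference.
2. Obtain working calls by Spearman correlation, centring on medians from at least 50–100 random arrays, 60% ER positive. Do not release these. Many tumours nearly tie between centroids, so on arrays as many as one call in ten or so may change with the selection.
3. Average each gene's log2 intensity within each working subtype, including every array. Using the full project dilutes the initial selection's influence.
4. Add the subtype averages and divide by their number, skipping Normal-like when scarce. This is the key step, since it gives a steady centre that abundant subtypes cannot dominate.
5. Deduct that centre from the original log2 intensities and call subtypes afresh. Expect most of the variation between runs to disappear.
6. Perform about ten complete runs from different selections and compare them pairwise, because evidence across array platforms is limited. Annotate switching or nearly tied specimens, and state that consistency does not establish biological accuracy.
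7. Archive the centre for later specimens. Reuse it only with matching platform and normalisation, since processing shifts gene baselines.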